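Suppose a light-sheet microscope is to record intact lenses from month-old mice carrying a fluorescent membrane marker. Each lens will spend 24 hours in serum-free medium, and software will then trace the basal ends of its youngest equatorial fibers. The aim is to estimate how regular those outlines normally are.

Each traced outline equals the native shape plus whatever culture changes. A serum-free day erases hexagonal bases and adds protrusions, whichever microscope records them. Averaging more lenses cannot remove this shared change, so the medium must.

FGF2 at 1 ng/mL keeps the youngest fibers near normal, although it also suppresses older fibers' normal protrusions. At 5–25 ng/mL it packs tips more tightly, so explant doses risk another distortion. Freshly dissected lenses reveal what difference remains. Therefore, culture with 1 ng/mL FGF2 and compare the outlines with fresh ones, zone by zone.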